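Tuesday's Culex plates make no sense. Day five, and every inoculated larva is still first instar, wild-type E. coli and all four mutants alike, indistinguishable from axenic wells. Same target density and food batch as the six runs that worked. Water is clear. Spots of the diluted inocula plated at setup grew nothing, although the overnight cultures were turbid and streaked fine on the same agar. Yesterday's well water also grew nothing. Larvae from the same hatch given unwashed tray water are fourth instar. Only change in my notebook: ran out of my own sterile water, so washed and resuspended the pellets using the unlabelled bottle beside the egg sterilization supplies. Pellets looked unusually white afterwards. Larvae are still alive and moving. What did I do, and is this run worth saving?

You almost certainly washed your bacteria in bleach, or diluted bleach, from the egg sterilization supplies. That would explain the white pellets and why healthy overnights became inocula that grew nothing. Your larvae have effectively stayed axenic, and under ordinary rearing conditions axenic mosquito larvae survive for days as first instars. The tray water controls show the hatch was fine.

Ethanol is the other candidate, since it also kills cells and can leave pale pellets. Test the bottle with a chlorine strip, or put a drop on coloured paper, which bleach will fade. Ethanol will evaporate quickly instead. To confirm killing, wash half a culture in that liquid and half in known sterile water, then spot both. Label the bottle and set it aside, and don't autoclave it or mix it with other waste.

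The run isn't worth saving as a mutant comparison. Stalled larvae often resume growing when given live bacteria, but five days of arrest and possible disinfectant exposure mean their timing and survival won't be comparable with your six good runs. Record it as a failed inoculation and start a new hatch.

It is still useful for a quick rescue test. Move some larvae into fresh sterile water and food, add properly washed wild-type E. coli at your usual density, and leave a few transferred larvae uninoculated. Moulting within two or three days in only the inoculated wells would confirm that they lacked live bacteria. Failure wouldn't clear the bottle, because they may be too weakened by now. If eggs are scarce, you could rescue all groups this way and treat the results as a pilot.

For the repeat, grow fresh overnights and wash them in labelled, single-use aliquots of sterile water or PBS, stored away from the egg reagents. Keep spotting the inocula at setup and read those plates the next morning, so that a blank costs you only one day.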